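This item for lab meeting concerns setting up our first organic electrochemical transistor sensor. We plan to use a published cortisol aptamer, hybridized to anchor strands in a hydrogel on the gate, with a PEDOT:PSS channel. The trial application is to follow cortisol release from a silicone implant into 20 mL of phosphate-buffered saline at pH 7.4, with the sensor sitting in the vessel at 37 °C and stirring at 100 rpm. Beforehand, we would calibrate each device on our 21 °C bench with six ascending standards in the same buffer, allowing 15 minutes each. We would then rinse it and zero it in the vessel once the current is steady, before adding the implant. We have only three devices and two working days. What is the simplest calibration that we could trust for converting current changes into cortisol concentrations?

What must stay constant for my calibration to transfer? Both the aptamer's response to cortisol and the transistor's conversion of that response into current. The buffer matches, and calibrating each device handles differences between them, but the standards are at 21 °C and the measurement is at 37 °C.

Doesn't zeroing in the vessel take care of that? It removes the baseline offset, but cannot correct a change in sensitivity. Cortisol binding presumably competes with hybridization to the anchor, and both equilibria depend on temperature. Warming could shift the working range, while also changing hydrogel swelling and transistor gain. I cannot predict a correction factor.

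Could I lose the aptamer altogether? If warming or cortisol frees it from the anchor, it might diffuse out, so the calibration itself could deplete the sensor. That is a risk rather than a certainty, since I don't know the duplex stability or how well the gel retains it. A steady current after rinsing would not prove recovery, but a repeated response would be good evidence.

Are fifteen minutes enough, and does stirring matter? Both affect the approach to equilibrium, which I can watch directly by calibrating in the stirred vessel. Will the sensor deplete the cortisol? A small gate is unlikely to matter in 20 mL.

So what would I do? I would calibrate in the release vessel itself, in 20 mL of buffer at 37 °C and 100 rpm, covered and with the final electrical settings. Once the baseline is steady, I would make six cumulative small additions of cortisol stock spanning the expected range, reading each at its plateau, and fit each device's fractional current change against concentration. Then I would rinse with warm buffer and zero again. This should fit into day one, leaving day two for release.

My one precaution would be to take a single device through first and repeat a middle standard after rinsing. If its baseline and response do not recover, I would not trust this design for quantitative continuous monitoring. I am confident that calibrating warm is the right choice, but only moderately confident that the sensor will prove reversible.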